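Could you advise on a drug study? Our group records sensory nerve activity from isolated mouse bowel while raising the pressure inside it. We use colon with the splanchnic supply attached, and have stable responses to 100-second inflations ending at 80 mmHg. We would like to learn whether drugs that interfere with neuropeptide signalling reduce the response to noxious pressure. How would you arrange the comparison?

Most laboratories would repeat those inflations with drug present, but they recruit no detectable substance P component, so active drugs can look inert. Prolonged, intense distension exposes one worth about a third of the response.

Infuse at 1 mL/h. Record two reference ramps to 40 mmHg, apply drug or vehicle in separate preparations, and run one ramp to 120 mmHg over roughly ten minutes. Express firing above rest as a percentage of the second reference's peak increase, and compare curve areas. Evidence is limited, so verify that 10 µM aprepitant reduces firing.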